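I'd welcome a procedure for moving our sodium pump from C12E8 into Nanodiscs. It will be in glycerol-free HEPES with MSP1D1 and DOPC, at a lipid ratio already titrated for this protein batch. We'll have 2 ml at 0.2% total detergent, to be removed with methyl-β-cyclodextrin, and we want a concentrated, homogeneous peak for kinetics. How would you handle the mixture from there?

People usually fret about the lipid ratio, but your titration covers that.

The open issue is pace, since you are using a quick trigger for a change that requires molecules to exchange places. If exchange is slow when the trigger fires, they may be caught in the wrong arrangements.

Cyclodextrin is that trigger, and cold lipid probably can't follow it. Empty discs become fewer and less regular on cooling the reaction. Defaulting to ice could therefore flatten and spread your peak, although the extent for loaded discs is unknown.

Assemble briefly at 30 °C, because merely being above DOPC's melting transition doesn't ensure good discs by this route. Warm the mixture for 5 minutes, stir in cyclodextrin to 3.7 mM in one go, and incubate for 15 minutes. Check on an aliquot that turnover survives, measuring it after resolubilisation. Save the cold for the 20-minute spin at 100,000 × g and the detergent-free column that follow.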